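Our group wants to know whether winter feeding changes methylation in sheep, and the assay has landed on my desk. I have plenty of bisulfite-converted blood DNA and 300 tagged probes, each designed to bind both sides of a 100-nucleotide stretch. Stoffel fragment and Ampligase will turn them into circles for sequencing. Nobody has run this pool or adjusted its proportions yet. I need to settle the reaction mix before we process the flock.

A library like this mixes correct circles with empty and chimeric ones, and raising dNTPs can shrink the correct share. Choosing a concentration from polymerase Km could therefore mislead me.

I'll begin at 50 nM dNTPs, with 100 ng of DNA and 25 pM of each probe. After denaturation and an hour each at 54 and 50 °C, I'll add preheated fill mix and hold at 50 °C for 16 hours. Supply is no worry, because genome copies × targets × gap length comes to about 2 fmol, against 125 fmol in 25 µL at just 5 nM.

The evidence is thin, other labs' experience is mixed, and sheep may differ. I'll check by crossing 5, 50 and 500 nM with 50 and 53 °C and sequencing all six libraries, since yield also counts empty circles. Of those with high insert fractions, I'll keep whichever covers the most targets. Then I'll deduplicate by tag and confirm some sites independently.

I'll warn the group that perhaps only 150 targets will be usable.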